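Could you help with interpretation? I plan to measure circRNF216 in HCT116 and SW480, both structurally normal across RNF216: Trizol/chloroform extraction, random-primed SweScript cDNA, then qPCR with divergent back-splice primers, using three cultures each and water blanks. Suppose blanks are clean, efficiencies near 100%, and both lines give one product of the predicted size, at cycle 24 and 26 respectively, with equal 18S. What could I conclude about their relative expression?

A two-cycle lead at near 100% efficiency, with equal 18S, means about four times as much circRNF216 in HCT116 as in SW480.

Trizol preparations can carry some genomic DNA, which water blanks would not reveal, so it is fair to ask whether that could supply the signal. It would need to offer a template on which the primers face each other. On a normal RNF216 locus, divergent primers point apart, and neither line has a duplication or rearrangement that would recreate the junction. That leaves mispriming, but an accidental product from trace DNA would be very unlikely to appear as early as cycles 24 to 26, as the only product, and at exactly the predicted size. Genomic DNA is therefore not a credible explanation for these results.

The simple reading stands: under your culture conditions, HCT116 expresses roughly fourfold more circRNF216 than SW480, relative to 18S. Calculate ΔCt for each culture, and report the fold difference with a confidence interval based on the three cultures per line.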